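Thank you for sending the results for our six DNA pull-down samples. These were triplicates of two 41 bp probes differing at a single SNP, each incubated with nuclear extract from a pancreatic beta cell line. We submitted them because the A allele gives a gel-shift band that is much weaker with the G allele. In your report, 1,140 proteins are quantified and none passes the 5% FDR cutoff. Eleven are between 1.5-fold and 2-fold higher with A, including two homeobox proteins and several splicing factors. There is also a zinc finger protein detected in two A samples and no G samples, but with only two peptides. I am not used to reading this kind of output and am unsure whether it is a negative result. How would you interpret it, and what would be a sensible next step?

I would call this inconclusive. It has not identified an allele-specific binder, but it does not overturn your gel shift. With three replicates and 1,140 proteins tested, modest differences rarely pass the FDR cutoff, and scarce transcription factors are easily missed. Your factor may also bind the G beads enough to narrow the difference.

Eleven small changes could arise by chance. Splicing factors are common background in DNA pull-downs, while the homeobox proteins are more plausible, particularly if the A creates an AT-rich site. The zinc finger protein is also a lead, but a two-peptide protein is probably near the detection limit, so its absence from G is weak evidence.

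I would use your gel shift to test these before paying for more mass spectrometry:

1. Scan both alleles against a motif database such as JASPAR. A candidate whose motif covers the SNP and favours A goes first. Consider its relatives expressed in beta cells too, as they often share motifs.

2. If you have not already, compete the band with unlabelled A and G probes at 10-, 30- and 100-fold excess. A should compete better.

3. Add 1 to 2 µg of antibody against each leading candidate, with an IgG control. A supershift or selective loss of the band is good evidence. No change may just mean an unsuitable antibody, in which case try extract from knockdown cells.

4. Check any hit by western blot of fresh A and G pull-downs.

If no candidate holds up, repeat the pull-down under conditions matching the gel shift, especially the salt and competitor DNA. Use four or five replicates, brief washes and a shorter probe of about 25 bp, after confirming that it still shifts.

Crossing the beads may sharpen that repeat. Incubate half the extract with G beads and half with A beads for an hour in the cold, then put each supernatant on fresh beads of the other allele. This removes sticky proteins from both and depletes the factor from the final G sample. Since G binds weakly, check that most of the activity stays in the first G supernatant. If not, substitute a mutant that abolishes the shift.

Before submitting, run the input, unbound fraction, washes and a desalted high-salt eluate in a gel shift. This shows whether the activity never bound, washed off or was recovered. Once it is clearly stronger in the A eluate than in G, the samples are worth sending.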